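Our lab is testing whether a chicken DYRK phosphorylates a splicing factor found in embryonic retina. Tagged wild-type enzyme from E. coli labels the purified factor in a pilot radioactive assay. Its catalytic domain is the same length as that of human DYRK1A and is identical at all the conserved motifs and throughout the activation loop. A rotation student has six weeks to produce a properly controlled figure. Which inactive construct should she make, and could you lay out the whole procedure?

Have her make the standard β3 lysine mutant and use it as the single inactive control. Some divergent DYRKs, with altered motifs or large insertions in the catalytic core, can tolerate losing this lysine, and for those the control must be picked by comparing several mutants. Yours matches DYRK1A in length, motifs and activation loop, and lysine substitution is an established way to inactivate DYRK1A. Expect a signal near background.

1. Identify the β3 lysine from the alignment with the human protein. Change it to alanine in the existing plasmid and sequence the whole coding region.

2. Express and purify wild type and mutant side by side. Take an empty-vector culture through the same procedure to provide a mock sample.

3. Check that the mutant is soluble and full length, and match enzyme amounts on a stained gel. A small mobility difference can reflect lost autophosphorylation.

4. Run a wild-type time course with the splicing factor. Choose an enzyme amount and incubation time at which labelling still rises linearly.

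5. Set up wild-type, mutant and mock reactions from one mix of substrate, magnesium and labelled ATP. Include a lane of wild type without substrate, so that autophosphorylated kinase is not mistaken for the factor. Repeat the experiment on three occasions.

6. Separate the products by SDS-PAGE, stain to confirm equal substrate loading, and quantify the factor's band from an unsaturated exposure.

7. Calculate the mutant's percentage activity as 100 × (mutant − mock) / (wild type − mock). Show the individual values on a linear axis beside the radioactive image and the stained gel.

Strong labelling with wild type and mock-level labelling with the mutant support direct phosphorylation in vitro. She can spend any remaining weeks mapping the sites.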